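An inducible auxin-making gene is meant to reveal whether the hormone helps plant cells grow into callus tissue. However, the gene leaks without inducer, enough to promote growth already, so comparing "on" with "off" hides the benefit. Any contrast can shrink when its inactive side is partly active.

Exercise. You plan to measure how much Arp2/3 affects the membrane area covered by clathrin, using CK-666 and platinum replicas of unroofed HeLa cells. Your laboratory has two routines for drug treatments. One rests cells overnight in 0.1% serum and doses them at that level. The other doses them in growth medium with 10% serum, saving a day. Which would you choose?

Solution. This measurement also needs one group to be truly off, since leftover activity draws the groups together. The drug-treated cells correspond to the uninduced plant cells, and persistent branching to the leak. The contribution of Arp2/3 would come out too small.

Which routine leaks is a matter of observation. Branched actin remains plentiful under CK-666 in 2–10% serum, perhaps because serum inactivates the drug or stimulates its target, but becomes scarce in 0.1%.

Choose the first routine, allowing about 18 hours in 0.1% serum and then four hours with 200 µM drug. Low serum itself makes flat lattices larger, so measure against a vehicle group in identical media. Confirm inhibition in the micrographs by scoring lattices in contact with branched actin, which should be a minority after treatment.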